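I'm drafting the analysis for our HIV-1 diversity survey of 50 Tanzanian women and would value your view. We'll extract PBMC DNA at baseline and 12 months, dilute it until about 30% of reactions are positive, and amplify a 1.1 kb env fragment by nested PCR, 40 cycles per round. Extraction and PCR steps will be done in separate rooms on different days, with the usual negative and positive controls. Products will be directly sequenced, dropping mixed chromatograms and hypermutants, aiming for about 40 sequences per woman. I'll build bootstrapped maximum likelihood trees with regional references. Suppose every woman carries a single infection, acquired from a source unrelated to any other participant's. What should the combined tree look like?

Your tree compares variation within women against variation between them. Unrelated env sequences typically differ by roughly 10% or more, against a few percent within one infection, so 1.1 kb gives ample signal. Polymerase errors are far too rare to close that gap, especially as direct sequencing of mostly single templates averages them out.

I did consider cross-contamination, because it would not affect everyone equally, and one stray molecule can produce a clean read at limiting dilution. However, you have separated the work and included negative controls. Provided those stay clean, contamination sufficient to merge women's clusters is unlikely. An occasional event would appear as a stray sequence nearly identical to another woman's or to the positive control, which you could check by re-extraction.

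You should therefore expect about 50 distinct, generally well-supported clades, one per woman, each containing both her visits. Baseline and 12-month sequences will often intermingle because proviral DNA archives older variants, although some women will show drift. The clades should sit on relatively long stems among the regional references, mainly subtypes A, C and D, with some recombinants. Deeper grouping by subtype is expected and does not imply transmission between participants.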